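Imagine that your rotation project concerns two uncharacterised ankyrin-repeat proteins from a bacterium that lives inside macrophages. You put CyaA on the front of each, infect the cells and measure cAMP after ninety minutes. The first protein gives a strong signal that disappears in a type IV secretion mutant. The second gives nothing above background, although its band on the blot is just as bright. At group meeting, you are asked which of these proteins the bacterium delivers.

The standard reasoning says that signals lie at the C-terminus, so a tag on the front is harmless and only the first protein is delivered. Its flaw is that some substrates move efficiently only when CyaA is on the back. That bright band tells you the protein was made, which leaves open whether the machinery can handle it. Nor can its relative vouch for the design, since proteins with a common domain can favour opposite ends.

So tell the meeting that the first is delivered and the second is inconclusive. Then remove the second gene's stop codon and fuse CyaA after it, keeping your promoter and plasmid. Check expression. Run both versions in wild type and mutant, alongside uninfected cells, reporter alone and your positive control. If either repeatedly beats background and falls in the mutant, you have evidence of delivery. Never average the two.

We have too few examples to say how often switching ends changes the answer. You find out by making both, and next time you should make both on day one.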